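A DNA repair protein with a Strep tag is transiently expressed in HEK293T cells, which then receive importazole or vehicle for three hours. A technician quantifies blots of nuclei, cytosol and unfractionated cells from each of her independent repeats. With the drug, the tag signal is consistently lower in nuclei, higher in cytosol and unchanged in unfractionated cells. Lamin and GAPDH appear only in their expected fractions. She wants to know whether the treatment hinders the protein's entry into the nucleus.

**1. When can a weaker nuclear band give the wrong impression?**

It misleads when the drug also reduces the total amount of protein, as importazole sometimes does within hours for transiently expressed constructs. Nuclear loss must then be judged against the general decline, with help from an identically tagged non-nuclear protein. Reports of that decline are mixed, so it should be checked in whole lysate for each construct and system.

**2. Does that concern apply to her samples?**

It does not. Her unfractionated samples measure the total for this very protein under this very treatment, and it is unchanged. The protein missing from the nuclei is turning up in the cytosol, and there is no overall loss to correct for.

**3. How should she analyze and report the data?**

She should read them as ordinary redistribution. She divides nuclear tag by lamin and cytosolic tag by GAPDH, then reports drug relative to vehicle for each fraction in each repeat. The consistent shift supports impaired import and a role for importin β1.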